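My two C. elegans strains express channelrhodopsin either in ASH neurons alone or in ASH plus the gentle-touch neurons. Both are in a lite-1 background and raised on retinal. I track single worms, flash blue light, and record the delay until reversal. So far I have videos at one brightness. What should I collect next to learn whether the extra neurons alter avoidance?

The standard next step is a brightness series, but every flash recruits neurons abruptly, which can make different circuits look alike. Test gradual light alongside flashes. Raise intensity linearly from zero, using one slope for both strains, piloted to leave time for late reversals. Give each worm about seven well-spaced ramps in counterbalanced order with flashes, censoring nonresponses. Compare strains on each worm's median delay and SD/mean, since consistency can differ when typical timing does not. This rests on sparse mouse evidence, so check trial-order drift and include no-retinal controls.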